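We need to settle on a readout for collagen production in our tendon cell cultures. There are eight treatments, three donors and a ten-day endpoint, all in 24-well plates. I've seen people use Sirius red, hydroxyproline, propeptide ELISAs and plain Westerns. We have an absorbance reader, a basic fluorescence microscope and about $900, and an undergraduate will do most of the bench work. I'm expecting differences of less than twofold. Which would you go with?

I'd use Sirius red on the cell layer, since it's cheap and easy enough for an undergraduate to replicate well.

1. Culture triplicate wells per donor, adding 50 µg/mL ascorbate at each feed, with controls on every plate.
2. Fix, then stain for an hour in 0.1% Sirius red in saturated picric acid, bought ready-made.
3. Wash with 10 mM HCl, elute in 0.1 M NaOH and read at 550 nm.
4. Normalise to nuclear counts from parallel wells.

Pilot it with and without ascorbate, because noncollagen staining can mask small changes. If those barely separate, use hydroxyproline on pooled wells. A propeptide ELISA better measures synthesis, but would stretch your budget, so freeze spent medium to confirm your best hits. Westerns are too variable here.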